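To measure how efficiently a reverse transcriptase moves onto an acceptor template, biochemists separate its products by length. The expected band, however, can include molecules made by jumping to a second copy of the starting template. Sequencing is needed to find the share that really contains acceptor. In general, a separation reports how far something travels, and differently built molecules may travel equally far.

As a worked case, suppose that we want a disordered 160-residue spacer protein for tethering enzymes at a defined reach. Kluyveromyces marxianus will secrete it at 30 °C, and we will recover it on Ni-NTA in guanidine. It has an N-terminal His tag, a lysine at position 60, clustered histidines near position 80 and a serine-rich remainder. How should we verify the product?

The complete spacer is our counterpart of the acceptor product, and its potential double is a shortened chain slowed by sugars. Judging by mobility could therefore give us tethers much shorter than designed. Sequence is again the remedy, although Edman degradation reads only the beginning, so the other end needs its own test.

O-mannosylation can carry a truncated, disordered Pichia product far above the intact protein's calculated mass. Nickel capture in guanidine does not exclude this, since tagless fragments can copurify, probably through native histidine clusters. To find out whether our host behaves similarly, compare anti-tag and anti-spacer blots and sequence every major band. A start at residue 61 would leave at most 100 residues, or about 11 kDa of polypeptide, however high the band runs. Add a distinct C-terminal tag, and accept only a band that both carries it and starts at residue 1.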